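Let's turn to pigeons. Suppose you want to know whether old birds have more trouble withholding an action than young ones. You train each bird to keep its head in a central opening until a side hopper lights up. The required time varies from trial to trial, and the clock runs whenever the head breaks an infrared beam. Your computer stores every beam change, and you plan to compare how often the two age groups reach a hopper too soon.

Picture two birds. One stays perfectly still. The other pulls out, ducks back in, and does it twice more before the light. Your planned score gives both a zero, although the second may have started three responses it had to cancel.

We call those premature initiations, and we call early hopper arrivals false alarms. You should analyze both as measures of impulsive action. Starting is cheaper than finishing, so initiations can be several times as plentiful and can expose a difference that false alarms leave hidden.

Sort each early departure by where the head goes next. Remove beam flicker and long absences, choosing your limits without knowing the bird's age. Set correction trials aside, and divide each count by the bird's remaining trials. Do this separately for short and long waits, defined beforehand, because long waits strain restraint most. Then test age, wait and their interaction, treating observations from one bird as repeated measures.

The support for this comes from rats, and pigeons bob their heads. So watch video to confirm that you're counting real withdrawals, and record general activity too.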